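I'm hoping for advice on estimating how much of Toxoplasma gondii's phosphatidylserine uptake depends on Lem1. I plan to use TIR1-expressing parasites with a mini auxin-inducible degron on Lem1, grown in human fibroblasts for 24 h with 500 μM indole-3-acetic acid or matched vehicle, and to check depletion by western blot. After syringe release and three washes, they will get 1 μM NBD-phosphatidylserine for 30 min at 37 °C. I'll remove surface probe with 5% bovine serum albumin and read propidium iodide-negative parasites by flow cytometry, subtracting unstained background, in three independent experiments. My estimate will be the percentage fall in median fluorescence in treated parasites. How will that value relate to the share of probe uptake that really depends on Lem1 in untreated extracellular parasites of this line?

If this estimate came out wrong despite a convincing blot, I would first suspect auxin itself, since vehicle cannot separate its effects from Lem1 loss. But Toxoplasma tolerates 500 μM indole-3-acetic acid well, and three washes remove most of it before labelling. It would need to leave a sizeable, lasting change in lipid transport, which seems unlikely. Treating the untagged TIR1 parent would confirm that.

Those washes also let Lem1 return, unseen by a blot taken at harvest. However, rebuilding a membrane flippase complex requires synthesis, assembly and trafficking, which I would expect to take hours. Roughly an hour outside the host should restore little, although that and any undegraded protein would slightly shrink the measured fall.

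Finally, I wonder about fluorescence that isn't uptake, because unstained subtraction cannot remove leftover surface probe. If that made up a tenth of the control signal, a true 60% dependence would read as 54%. Albumin at 5% extracts short-chain NBD lipids efficiently, so I expect little distortion with normal gating on intact parasites.

Provided depletion is near complete, I expect your percentage fall to approximate the Lem1-dependent share of probe uptake over those 30 minutes, erring slightly low if anything.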